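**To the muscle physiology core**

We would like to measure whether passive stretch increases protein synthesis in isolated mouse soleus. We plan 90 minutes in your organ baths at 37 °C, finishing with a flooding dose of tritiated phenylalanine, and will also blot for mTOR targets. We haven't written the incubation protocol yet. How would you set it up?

**Reply**

People usually worry about unlabelled amino acid diluting the tracer, but your flooding dose handles that.

I'd focus on the fact that tissue cut off from its blood must increase production using only what we provide. An incomplete supply can then pass for inability. A pigment-making skin yeast, *Malassezia furfur*, can look feeble on a simple agar yet darken on other media, possibly because that agar has no added sulfur. A simple saline might similarly understate your soleus response.

In mouse extensor digitorum longus, stretch raises synthesis in high-glucose DMEM. In Krebs-Henseleit buffer, even with glucose and 1× MEM amino acids, it can raise mTOR signalling without measurably raising synthesis, so blots can't certify a bath. For soleus this is only a suspicion. Start with DMEM, replaced half-hourly, and pilot stretched against resting muscles in both media, judging by incorporation.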